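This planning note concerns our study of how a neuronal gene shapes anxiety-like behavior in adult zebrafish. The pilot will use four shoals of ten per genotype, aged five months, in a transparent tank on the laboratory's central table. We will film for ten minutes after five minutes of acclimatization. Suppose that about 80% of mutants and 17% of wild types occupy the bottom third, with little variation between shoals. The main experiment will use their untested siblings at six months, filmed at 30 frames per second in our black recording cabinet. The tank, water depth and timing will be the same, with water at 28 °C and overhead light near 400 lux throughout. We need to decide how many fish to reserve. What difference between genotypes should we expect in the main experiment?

My first thought is to carry over the pilot difference of 80 − 17 = 63 percentage points. But depth reflects a balance between exploring and avoiding perceived threat, so I need to ask whether the fish will experience the same test.

I doubt that one month matters much in adults. Untested siblings remove prior habituation and limit background differences, while the tank, depth, timing, temperature and overhead light are matched. Consistent shoals make chance an unlikely explanation, and the frame rate is ample for scoring position.

What I cannot dismiss is the view through the transparent walls. On a central table, fish are exposed to an open room and possibly moving people. In the cabinet, they have dark, still surroundings, which adult zebrafish may treat as shelter. Matching the lux does not match that.

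If the mutation heightens responses to visual threat, the cabinet could remove the trigger and let mutants rise. Wild types, at 17%, are already below the one third expected from uniform swimming and have little room to fall further. A calmer setting would then shrink the gap. Alternatively, reflections or unfamiliar darkness could send wild types down, also narrowing it. The gap could survive if mutants stay low regardless of their surroundings, but the pilot cannot tell me that.

For sizing, I must count shoals, because their members influence one another. Assuming a worthwhile difference of 20 points and a cautious between-shoal standard deviation of 15, 80% power at the 5% level requires about 16 × 15² / 20² = 9 shoals per genotype, which I would round up to ten.

I expect a difference smaller than 63 points, possibly near zero, with moderate confidence in the shrinkage and little in its size. I would provisionally reserve 10 × 10 = 100 fish per genotype, and run a few additional pilot shoals inside the cabinet before fixing that number.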